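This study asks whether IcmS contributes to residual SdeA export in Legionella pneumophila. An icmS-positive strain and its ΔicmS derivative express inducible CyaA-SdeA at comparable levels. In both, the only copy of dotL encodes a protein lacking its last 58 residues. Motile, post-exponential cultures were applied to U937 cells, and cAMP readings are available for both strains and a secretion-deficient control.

The readings will be analyzed as collected. With full-length DotL, deleting icmS causes DotL degradation on entry into stationary phase, lowering export generally and requiring a late exponential harvest. The truncated DotL in these strains remains stable without IcmS, so the conventional harvest is appropriate.

We will subtract the secretion-deficient background from both readings and divide the ΔicmS value by the icmS-positive value for each replicate. Because the truncation itself impairs SdeA export, we will report ratios only where the icmS-positive signal clearly exceeds background.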